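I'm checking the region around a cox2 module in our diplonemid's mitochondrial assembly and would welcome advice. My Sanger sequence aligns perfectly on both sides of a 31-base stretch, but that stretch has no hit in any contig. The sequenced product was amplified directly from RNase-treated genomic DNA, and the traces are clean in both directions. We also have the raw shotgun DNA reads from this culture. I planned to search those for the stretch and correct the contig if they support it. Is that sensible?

Diplonemid mitochondrial transcripts can differ from their genes by dense A-to-I and C-to-U edits, often at module ends. When cDNA is aligned to the genome, those clusters can leave unmatched stretches, and one should extend the neighbouring modules with both substitutions allowed before proposing a new piece. Your template was genomic DNA, however. RNA editing cannot explain a disagreement between two DNA sequences, so go ahead with your plan.

1. Search the raw reads in both orientations for the 31 bases, using ordinary matching.
2. Look for reads that connect the stretch to unique sequence on each side, since these chromosomes share extensive repeats.
3. Build a corrected version of the contig, then map the DNA reads to the old and new versions together.
4. Accept the correction if reads span it cleanly with even coverage.

If both versions have convincing support, keep both as possible variants or related chromosomes. If only the original has support, repeat the PCR independently before changing anything, because the product may be an amplification artefact.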